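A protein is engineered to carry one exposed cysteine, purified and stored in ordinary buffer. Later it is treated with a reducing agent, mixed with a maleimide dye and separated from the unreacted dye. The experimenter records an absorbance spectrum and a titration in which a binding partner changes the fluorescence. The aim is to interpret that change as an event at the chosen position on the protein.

Bound dye is the sum of two reactions:

Dye per protein = labeled cysteine per protein + labeled amines per protein.

The first reaction is fast but cannot exceed the fraction of cysteine that is free. The second is slow and grows roughly with dye concentration multiplied by time. If storage produces a disulfide dimer that TCEP leaves intact, the first term approaches zero, yet overnight labeling can still make the total substantial. Absorbance reports only that total, and protein labeled on lysines can still respond to its partner.

Three requirements follow. First, maximize free cysteine. Compare untreated and reduced protein by nonreducing SDS-PAGE, beginning with 10 mM DTT for 30 minutes at room temperature and adjusting until the dimer disappears. TCEP resistance is not known to be general, so use TCEP if it passes this test. Essential native disulfides may require gentler treatment.

Second, keep the amine term small. Desalt away the DTT, which consumes maleimide, and immediately label with fivefold dye for two hours at room temperature near pH 7.4.

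Third, measure the terms separately. Digest with trypsin and use tandem mass spectrometry to confirm that only cysteine carries dye.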